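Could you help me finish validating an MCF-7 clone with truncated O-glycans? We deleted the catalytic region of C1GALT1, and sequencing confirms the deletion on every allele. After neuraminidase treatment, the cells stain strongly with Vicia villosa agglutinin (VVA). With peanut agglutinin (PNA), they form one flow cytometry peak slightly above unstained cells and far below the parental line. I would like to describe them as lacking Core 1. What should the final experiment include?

Your reading is sound, and routine validation will do. Weak PNA staining needs extra care when the disrupted gene is COSMC, the chaperone for the Core 1 synthase. Those cells still make the synthase, and the homolog COSMC2 appears able to keep a little of it working. You deleted the catalytic region of the synthase itself, so a backup chaperone has nothing to support.

1. Harvest the clone and parental cells together, and treat both with neuraminidase under identical conditions. Sialic acid can hide Core 1, so keep an untreated parental sample to check that digestion increases PNA binding.

2. Stain separate aliquots with PNA for Core 1 and VVA for Tn. Include a viability dye, because dead cells bind lectins nonspecifically.

3. Prepare a no-lectin tube for each line. Also prepare competition tubes, preincubating PNA with galactose and VVA with N-acetylgalactosamine. Competition shows that binding depends on carbohydrate, although it does not identify the glycan.

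4. Acquire all samples at matched settings that keep both dim and bright cells on scale. Gate on live single cells and record the median fluorescence.

5. Inspect the histograms. You should see uniformly high VVA and low PNA in the clone. If a few cells are as PNA-bright as the parent, suspect a mixed culture, then reclone and genotype again.

6. If the single low peak holds, report the clone as a C1GALT1 knockout lacking Core 1 synthesis, and show the genotype alongside both stains.

You can treat the small shift above unstained cells as binding unrelated to Core 1. Indeed, a clone like yours is the preferred control for defining that background. There is no reason to delete COSMC2 or measure its expression before moving on to your experiments.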